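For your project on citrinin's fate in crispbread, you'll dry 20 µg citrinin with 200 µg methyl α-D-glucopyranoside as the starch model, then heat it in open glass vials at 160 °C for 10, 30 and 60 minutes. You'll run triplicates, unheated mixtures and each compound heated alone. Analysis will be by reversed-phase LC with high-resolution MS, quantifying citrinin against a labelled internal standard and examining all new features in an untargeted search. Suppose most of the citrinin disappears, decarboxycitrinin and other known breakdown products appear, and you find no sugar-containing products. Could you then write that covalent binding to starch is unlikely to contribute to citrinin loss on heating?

Your negative result would be informative only if citrinin had a fair chance to react and you could detect the products. Detection seems reasonable, since a citrinin conjugate of a small glucoside should be accessible to reversed-phase LC-MS, and your single-compound controls help assign new features. The labelled standard corrects for suppression of the citrinin signal by the sugar. Quantity is also adequate, with about 1 µmol of glucoside to 0.08 µmol of citrinin.

The methyl group blocks the reducing end, which is fair because starch has very few. However, it also gives you a compound that crystallizes readily and melts, as I recall, at around 168 °C, just above your heating temperature. Drying may therefore leave separate deposits of citrinin and crystalline sugar, with most hydroxyl groups locked inside the crystals. Citrinin might depress the melting point enough to allow some mixing, but you cannot assume that it does.

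The open vials compound this, because residual water will escape from such a tiny deposit almost immediately. Crispbread starts as wet dough, and its starch swells and at least partly gelatinizes before drying into a largely amorphous matrix. Citrinin can therefore be in intimate contact with starch chains throughout baking. In your vial, it may simply decompose beside the sugar.

Finding decarboxycitrinin does not resolve this. It shows that degradation occurs under your conditions, but says little about whether binding would compete in dough. Nor would longer heating or close agreement among triplicates overcome a lack of contact.

I would not write that binding is unlikely, because the risk of a false negative from this model is too substantial. You could report that no conjugates were detected with the dry glucoside. For the broader claim, bake citrinin in hydrated starch under crispbread conditions, extract the free toxin, then digest the residue enzymatically and search for sugar-bound products alongside an unheated control.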